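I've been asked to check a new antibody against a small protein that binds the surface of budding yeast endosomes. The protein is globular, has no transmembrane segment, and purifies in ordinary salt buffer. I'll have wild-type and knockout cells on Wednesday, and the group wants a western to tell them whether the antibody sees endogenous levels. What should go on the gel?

I need unboiled lanes as well as boiled ones. Boiling wipes out one antibody's signal for native H. pylori ComFC, another small membrane-associated protein that purifies without detergent. That may not carry over to yeast, but a blank from boiled extract alone could make me reject a good reagent.

I'll lyse both strains cold with protease inhibitors, add SDS buffer, boil half of each, and promptly run equal loads together. The real band must be missing from the knockout. If heat weakens it, I'll work unboiled, and if it's as strong or stronger, I'll boil.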